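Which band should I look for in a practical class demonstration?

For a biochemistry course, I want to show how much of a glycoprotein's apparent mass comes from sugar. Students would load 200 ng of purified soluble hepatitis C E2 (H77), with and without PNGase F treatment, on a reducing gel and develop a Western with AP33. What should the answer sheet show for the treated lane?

Best answer: The usual prediction is a crisp 35 kDa band, since AP33 binds without any glycan, but your students will get an empty lane. AP33 detects this E2 untreated or after EndoH, yet misses it after PNGase F. The protein is still in the sample, as Coomassie staining shows.

Put "no band" on the answer sheet. Demonstrate the drop from about 65 to 35 kDa on a stained gel with a few micrograms per lane, and load PNGase F alone next to the digest, because it also runs around 35 kDa.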